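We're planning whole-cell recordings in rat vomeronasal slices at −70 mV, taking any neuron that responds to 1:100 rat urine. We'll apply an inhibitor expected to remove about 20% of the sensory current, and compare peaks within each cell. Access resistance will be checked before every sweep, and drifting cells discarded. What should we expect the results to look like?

Deteriorating access is the familiar source of false block, but your exclusion rule covers it.

What you haven't specified is the size of the signal from which that percentage comes. If the full response is only a few times the noise, removing a fifth produces little that can be measured.

In mouse slices, diluted urine evokes about 2–4 pA, leaving roughly 0.6 pA to detect. I suspect you'll likewise get scattered ratios that make a working inhibitor seem inactive, though rats may differ.

First record a few urine responses and compare a fifth of the peak with your noise. If they're similar, try 10 nM 17β-estradiol 3,17-disulfate (E1050). In mice, on limited evidence, it gives around 500 pA in the rare apical neurons that respond. Since the reason is unknown, I can't promise that in rats. Screen apical cells with 5 s pulses, and adopt it only if you find large, repeatable currents against which to measure each cell's block.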